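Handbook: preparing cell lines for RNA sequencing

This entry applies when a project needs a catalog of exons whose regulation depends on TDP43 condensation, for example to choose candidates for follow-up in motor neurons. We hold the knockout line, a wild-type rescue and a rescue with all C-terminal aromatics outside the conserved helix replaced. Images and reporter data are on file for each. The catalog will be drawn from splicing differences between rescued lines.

1. Build a line with only the C-terminal disordered phenylalanines changed to serine. That suffices to prevent condensation and leaves skipping mostly intact. Always use the narrowest effective change, because extra substitutions can add false entries.

2. Do not define the catalog using the stock mutant. Despite its intact helix, it lacks two flanking tryptophans that assist splicing.

3. Add a line altering just those tryptophans. It should still condense, so its defects flag exons sensitive to their other role.

4. Verify condensation behavior at matched nuclear levels and with purified full-length protein, plus and minus RNA, since RNA can partly revive droplets.

5. Sequence stable lines with similar, near-physiological expression, so dosage cannot explain differences. Include wild type and disordered-domain and RNA-binding deletions to grade partial effects.

6. Classify exons rescued by the phenylalanine mutant as unlikely to need visible condensates. Call the others candidates only, because failed rescue has several explanations.

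7. Retest in neurons. Existing evidence covers few targets in one cell line, and reporter defects may overstate native ones.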